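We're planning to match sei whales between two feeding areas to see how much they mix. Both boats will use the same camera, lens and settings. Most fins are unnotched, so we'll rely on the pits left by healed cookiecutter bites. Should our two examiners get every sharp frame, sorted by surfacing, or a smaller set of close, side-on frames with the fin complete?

Best answer: Most people would worry about equipment differences between the boats, but yours are matched.

I'd look instead at the entry requirement for that smaller set. When a filter is tuned to ordinary signals, unusual ones vanish before they're tested, and the gap passes for a finding. Brain imaging software does this when it masks out cortex dimmed by EEG equipment, so that a region nobody analysed looks inactive.

Your filter is tuned to fin outlines, while your signal is pitted skin. If it removes the clearest views of the pits, you'll miss whales that visit both areas and underestimate mixing.

On Rice's whales, healed bites can stand out better obliquely, probably because of shading. That's a qualitative observation, and only a suspicion for sei whales, but I'd take your first option. Keep anything readable, even if distant, angled or finless. Grade scar frames on focus and contrast, and score angle and fin visibility separately. Then match a subset with and without the oblique frames, requiring both examiners to agree on multiple body marks. Any extra confirmed matches will show what the side-on rule would have cost.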